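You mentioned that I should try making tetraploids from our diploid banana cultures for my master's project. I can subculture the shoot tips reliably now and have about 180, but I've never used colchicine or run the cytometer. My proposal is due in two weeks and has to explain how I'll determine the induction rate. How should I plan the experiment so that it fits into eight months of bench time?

Keep it to one cultivar and one colchicine experiment, and define induction rate as the percentage of treated tips yielding a confirmed tetraploid after three subcultures. Banana shoot tips often become chimeras, so earlier readings overstate success.

Spend the first month multiplying your stock, learning the cytometer and confirming that the cultures are diploid. Practise the treatment on about 30 tips to check survival. Colchicine is highly toxic and can cause genetic damage, so arrange training in handling and disposal, and weigh it in a suitable hood.

In month two, treat 40 tips each with 0, 1.25, 2.5 or 5 mM filter-sterilised colchicine in liquid medium, shaking gently for 48 hours. Shorten that to 24 hours if the pilot kills well over half. Keep any solvent the same in all four groups. Rinse the tips three times in sterile water and return them to multiplication medium. Use four batches on different days, each containing every dose, and keep untreated stock in reserve.

Use months three to five for three monthly subcultures. Label every shoot with its original tip number and carry forward only two or three per tip, or the numbers will overwhelm you.

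Screen one randomly chosen shoot per surviving tip in month six, including the controls. Chop about 50 mg of young leaf in cold Otto I buffer, filter, and stain in Otto II with the dye your instrument takes. Include an internal standard, and look for a main peak at twice the diploid value with no diploid peak remaining. Retest positives on new leaves in month seven, leaving month eight for rooting and delays. Book about 200 runs now, or line up a service laboratory if access is uncertain.

Report survival, mixoploid frequency and induction rate with confidence intervals, counting each original tip once. Credit colchicine only with the rate above the control, since handling and culture alone may give an occasional polyploid. Expect only a handful of tetraploids and enough precision to detect large dose differences, so make estimating the rate your stated aim. If colchicine proves too damaging in the pilot, switch to 15 to 30 µM oryzalin for about a week.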